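An enzymologist would naturally assume that a little DMSO is harmless if the controls contain it too. Yet in one assay, where an enzyme's product pushes a fluorescent dye out of a host molecule, this weakly binding solvent is plentiful enough to evict the dye first. Every well starts dim and hardly changes.

Phosphate buffer seems equally innocent. With some copper enzymes that cut polysaccharides, however, it slows activation and hastens inactivation when peroxide drives the reaction. Final yields fall although initial rates look normal. In both cases, sheer abundance turns a supporting ingredient into a participant.

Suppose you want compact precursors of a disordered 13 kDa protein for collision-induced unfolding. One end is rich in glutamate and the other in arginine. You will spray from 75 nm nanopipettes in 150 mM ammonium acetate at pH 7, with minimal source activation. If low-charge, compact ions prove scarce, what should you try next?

Here again, one component dwarfs the sample and has never been varied, so match the parts.

| Case | Abundant ingredient | What suffers | False impression |
|---|---|---|---|
| Dye assay | DMSO | Dye binding | Inactive enzyme |
| Copper enzyme | Phosphate | Activation and lifetime | Poor catalyst |
| Disordered chain | Ammonium acetate | Attraction between ends | No compact form |

The mechanisms differ. Buffer ions screen the chain's opposite charges, so it expands in solution and emerges as extended, more highly charged ions. Changing buffer identity can help the copper enzyme, but every salt screens, so here you should reduce the concentration first.

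Exchange into about 20 mM ammonium acetate. Don't add NaCl in the hope of compaction, because its screening outweighs any tightening by sodium adducts. Keeping emitters and source settings constant, compare the intensity-weighted mobility distributions summed over all charge states. Choose a strong, low-charge precursor that measures as compact.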